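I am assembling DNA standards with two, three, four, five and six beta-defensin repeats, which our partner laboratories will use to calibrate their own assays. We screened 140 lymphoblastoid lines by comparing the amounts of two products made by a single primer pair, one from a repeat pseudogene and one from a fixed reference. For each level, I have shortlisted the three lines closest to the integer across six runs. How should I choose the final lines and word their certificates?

Choose lines whose counts agree across independent sites in the repeat. Closeness to an integer is insufficient, because your assay sees only amplifiable copies. If one pseudogene copy carries a variant that blocks a primer, a five-copy line can read as a flawless four in all six runs. A partner whose assay detects all five would then calibrate against the wrong value, biasing their other samples downward.

Run multiplex ligation-dependent probe amplification on all fifteen candidates, covering several functional genes in the repeat. Normalise it to independently established controls, since your own candidates cannot vouch for themselves. For each line, write down your screening count minus the new count. Certify lines where the markers agree, and list those markers on the certificate.

Set aside any line with a difference of −1, and do not average its values. To establish the cause, amplify across both primer sites from outside, then sequence and test individual clones.

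Until confirmation, a candidate's record should say "four copies detected by one assay; five not excluded", and it should not ship as a standard.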